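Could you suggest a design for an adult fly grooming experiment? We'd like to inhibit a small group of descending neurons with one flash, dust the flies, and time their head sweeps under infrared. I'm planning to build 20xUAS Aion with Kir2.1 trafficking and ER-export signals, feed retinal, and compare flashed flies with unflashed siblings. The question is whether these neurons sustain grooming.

Build it at 5xUAS first, a level sufficient for larval silencing. In larval nociceptive circuitry, your proposed design can disturb behavior before activation. Whether adults share this problem is unknown, and comparing siblings of one genotype would miss it.

Time grooming in unflashed, retinal-fed flies alongside driver-only and effector-only flies. Should your experimental group groom abnormally, block stray light, deliver 595 nm closing light and measure again. Recovery calls for better light control; otherwise, try weaker expression and recheck. With normal baseline grooming, confirm inhibition and reversal, then run your sibling comparison.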